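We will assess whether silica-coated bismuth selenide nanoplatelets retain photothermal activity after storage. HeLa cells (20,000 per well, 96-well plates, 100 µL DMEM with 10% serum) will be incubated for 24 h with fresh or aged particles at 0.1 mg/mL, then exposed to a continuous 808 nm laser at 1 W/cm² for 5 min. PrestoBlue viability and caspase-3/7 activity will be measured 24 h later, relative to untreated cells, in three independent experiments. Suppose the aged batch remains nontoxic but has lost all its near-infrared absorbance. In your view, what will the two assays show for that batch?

If the aged particles no longer absorb, I need to know whether anything else in the well can turn the laser into enough heat. A well has an area of about 0.32 cm², so it receives 0.32 W, or roughly 100 J over five minutes. The medium is about 3 mm deep, and water absorbs roughly 2% per centimetre at 808 nm, so it takes up around 0.6 J. Since 100 µL needs 0.42 J per degree, that gives about 1.5 °C with no heat loss at all. Phenol red, serum and clear polystyrene add little at this wavelength. Killing in five minutes would need temperatures in the mid-to-upper forties, so I am well short.

I also wonder about crowding. Starting from 20,000 HeLa cells, two days or more of growth will bring the wells to about confluence, and a long PrestoBlue incubation could approach a plateau. That might conceal a modest loss of cells, so I would keep the read within its linear range. Here, though, the particles are nontoxic and heating is negligible, leaving no loss to conceal. Any caspase background from crowding is shared by the untreated wells.

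I therefore expect the irradiated aged batch to give about 100% PrestoBlue viability and caspase-3/7 activity of about one times the untreated level. Provided the fresh batch reduces viability under the same exposure, that would correctly indicate that photothermal activity was lost during storage.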